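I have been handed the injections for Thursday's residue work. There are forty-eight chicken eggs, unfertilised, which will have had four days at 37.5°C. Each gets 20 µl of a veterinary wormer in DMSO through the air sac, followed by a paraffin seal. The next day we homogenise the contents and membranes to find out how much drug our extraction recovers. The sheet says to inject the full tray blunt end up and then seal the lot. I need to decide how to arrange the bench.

DMSO in the air sac makes me pause over the standing tray. With a live embryo around day 4, I would seal each egg and lay it down before taking the next, since a few minutes upright reportedly increases mortality. The suspected reason is that the embryo floats up just under the solvent.

These eggs are unfertilised, though. There is no embryo to injure, and my result is the amount of drug recovered. The membranes go into the homogenate with the contents, so I am not relying on the dose crossing them at a particular speed either. Rushing each egg onto its side would gain me nothing.

I will follow the sheet. I will candle and mark the air sacs, label the shells, disinfect and drill them, and inject along the rows with the tray upright. Then I will seal them all in one pass. My attention belongs on accurate volumes and on not skipping or double-dosing an egg, so I will check the pipette beforehand and save some dosing solution as the recovery reference.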